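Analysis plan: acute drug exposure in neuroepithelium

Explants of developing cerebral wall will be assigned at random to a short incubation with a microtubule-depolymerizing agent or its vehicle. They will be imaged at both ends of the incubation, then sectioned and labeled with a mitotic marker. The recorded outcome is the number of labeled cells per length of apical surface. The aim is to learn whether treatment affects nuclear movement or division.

The primary comparison will use treated density multiplied by s, where s is the fold change in apical length under drug divided by that under vehicle. Lengths will follow the curved surface between fixed landmarks. This is necessary because agents such as nocodazole can make the wall thinner and about 1.2–1.3 times longer apically, so raw density drops some 20% through geometry alone. Published experience is mixed, so s must be measured in these explants. We will interpret only differences that persist after scaling, allowing for uncertainty in s.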